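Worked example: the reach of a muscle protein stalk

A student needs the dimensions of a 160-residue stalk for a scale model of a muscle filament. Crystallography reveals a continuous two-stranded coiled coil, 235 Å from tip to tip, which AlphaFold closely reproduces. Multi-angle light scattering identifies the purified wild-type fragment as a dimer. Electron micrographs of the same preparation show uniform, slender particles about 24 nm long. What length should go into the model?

The appropriate value is 235 Å. Doubt arises when mass is the only observation made outside the crystal, since prediction and crystallisation may both select straight helices for chains that otherwise bend back into a four-helix dimer. Solution X-ray scattering is then needed to supply the missing dimensions.

Here the micrographs already show the shape. Hairpins would produce stubby particles near 12 nm, whereas these have the full span expected of unbroken helices: 160 × 1.5 Å = 240 Å. The student can therefore place the crystal coordinates directly in the model.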